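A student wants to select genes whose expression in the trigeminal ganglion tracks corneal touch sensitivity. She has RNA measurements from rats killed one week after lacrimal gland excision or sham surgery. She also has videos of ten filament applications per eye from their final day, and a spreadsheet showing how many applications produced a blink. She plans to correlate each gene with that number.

**1. What could make her gene list point the wrong way?**

The spreadsheet pools blinks during pressure with blinks just after withdrawal. At this stage, dry eyes can give fewer of the first and many of the second. A gene that rises as pressure responses fall could then appear to track hypersensitivity.

**2. Which number should enter the correlations?**

Working blind, she should locate contact and withdrawal in each clip and sort applications by blink onset into pressure only, release only, both, or neither. She should use 100 × (pressure only + both) / valid applications. If ten applications gave one pressure only, two both and five release only, sensitivity would be 30%, the release-only score 50%, and the combined score 80%. She should report all three.

**3. Can genes that track release blinks be called pain genes?**

No, because the cause of those blinks is unknown. The reversal itself rests on little evidence, so she should check whether her scores diverge and whether release blinking exceeds blinking in equally long unstimulated windows.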